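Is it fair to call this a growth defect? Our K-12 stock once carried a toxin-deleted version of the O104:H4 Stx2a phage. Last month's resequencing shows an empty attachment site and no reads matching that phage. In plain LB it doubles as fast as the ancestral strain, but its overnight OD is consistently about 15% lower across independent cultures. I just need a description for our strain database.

Yes, record it as reduced OD yield in LB. A low endpoint can mislead when K-12 still carries the outbreak phage or a close relative, because those cultures can grow normally and then crash early in stationary phase, apparently from spontaneous prophage induction. Your sequencing shows that this prophage is gone, so it cannot be lysing the cells, and measuring its copy number would add nothing. Divide the stock's blank-corrected final OD by the ancestor's, and enter that ratio with its replicate variation, the doubling times and the culture conditions.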